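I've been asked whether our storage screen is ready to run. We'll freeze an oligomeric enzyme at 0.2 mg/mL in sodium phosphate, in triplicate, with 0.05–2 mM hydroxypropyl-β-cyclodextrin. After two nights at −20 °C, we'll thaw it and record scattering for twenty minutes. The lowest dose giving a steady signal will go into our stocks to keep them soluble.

We're letting an indirect marker certify the final state. If an incomplete success gives the same marker, we'll overcount. Cohesin assays have this trouble: DNA that survives cold salt washes is scored as loaded into the protein ring, though a half-finished intermediate survives them too.

Our steady signal could likewise come from dissolved enzyme or from aggregates that have finished growing. We might approve stocks that are mostly precipitate.

The plan isn't ready, because steadiness doesn't prove recovery. Small doses help some proteins, but an enzyme under these conditions can look quiet at 1 mM and need 75 mM to remain soluble. I'll extend the series to 100 mM, ultracentrifuge the thawed samples, and divide supernatant absorbance by the never-frozen value. We'll adopt the dose where that ratio reaches one.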